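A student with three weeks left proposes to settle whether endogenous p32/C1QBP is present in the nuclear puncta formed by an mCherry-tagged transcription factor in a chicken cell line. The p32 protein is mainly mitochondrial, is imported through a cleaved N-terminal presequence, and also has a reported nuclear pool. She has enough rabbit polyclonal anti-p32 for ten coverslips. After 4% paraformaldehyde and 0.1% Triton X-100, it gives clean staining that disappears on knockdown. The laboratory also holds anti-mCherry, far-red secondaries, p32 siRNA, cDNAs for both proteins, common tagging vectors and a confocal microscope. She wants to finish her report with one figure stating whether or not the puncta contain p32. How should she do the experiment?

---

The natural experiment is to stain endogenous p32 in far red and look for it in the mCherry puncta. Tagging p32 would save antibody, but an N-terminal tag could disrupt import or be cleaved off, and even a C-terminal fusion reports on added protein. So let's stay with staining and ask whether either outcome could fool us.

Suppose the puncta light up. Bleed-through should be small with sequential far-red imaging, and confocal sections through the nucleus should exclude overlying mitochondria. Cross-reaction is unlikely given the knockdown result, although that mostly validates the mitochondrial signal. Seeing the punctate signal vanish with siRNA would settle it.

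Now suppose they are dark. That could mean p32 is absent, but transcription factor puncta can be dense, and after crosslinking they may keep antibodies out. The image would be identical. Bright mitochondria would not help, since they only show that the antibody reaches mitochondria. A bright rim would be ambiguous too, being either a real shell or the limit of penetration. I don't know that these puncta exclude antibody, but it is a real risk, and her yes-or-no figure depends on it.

What would test it? Anti-mCherry could show that an antibody gets in, but any p32 there might be held by partners that cover its epitopes. Then mCherry would stain perfectly while p32 stayed dark. The control has to be her own anti-p32, facing puncta known to contain p32. That gives tagging a use after all, as a test of the antibody. Since the presequence sends the protein to mitochondria, she should delete it and put GFP on the N terminus of the mature protein, which should let some reach the nucleus.

I would have her start that cloning now. Four coverslips should carry the fusion together with the mCherry factor, and six should carry the endogenous experiment, split between control and siRNA cells. All get the same anti-p32 and far-red secondary. In the fusion cells, she should find the puncta by GFP and compare their enrichment over nearby nucleoplasm in green and far red.

Endogenous punctate signal lost on knockdown would show that p32 is present. Dark puncta would support “no detectable enrichment” only if the antibody tracks GFP into those same structures. If it misses visibly green puncta, or the fusion never enters them, her caption should say that endogenous recruitment is undetermined.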